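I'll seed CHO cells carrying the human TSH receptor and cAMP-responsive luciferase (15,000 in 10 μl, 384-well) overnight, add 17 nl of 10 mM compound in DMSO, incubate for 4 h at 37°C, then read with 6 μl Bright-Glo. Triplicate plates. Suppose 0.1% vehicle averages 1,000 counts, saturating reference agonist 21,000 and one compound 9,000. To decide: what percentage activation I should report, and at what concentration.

I'll trace the compound first. A 17 nl transfer of 10 mM stock delivers 170 pmol into about 10 μl, giving 17 μM throughout the four hours in which the cells make cAMP and luciferase. Bright-Glo brings the volume to 16 μl and the compound to about 10.6 μM, but it also lyses the cells, so that dilution has no bearing on the concentration that produced the response. Nothing is washed off or transferred, and the luciferase is read in the well where it was made.

Water could leave overnight, which matters in such a small volume. A rough loss of 5 to 10% would raise the concentration to 18 or 19 μM. In lidded, humidified plates that is a modest effect, mostly at the edges, and it doesn't warrant changing the nominal figure.

The transfer also brings DMSO to 0.17%, against 0.1% in the vehicle wells. Could that impair the cells or the reporter? CHO reporter assays generally tolerate around 0.5% for a few hours, so an extra 0.07 percentage points should do very little. Even a 20% shift in the baseline would be only 200 counts, moving the result by about one percentage point or less. Shifting it by five points would take a change of 1,000 counts in the compound wells, which is unlikely from so little solvent.

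The compound adds 8,000 counts above vehicle, and the reference adds 20,000. I would report 40% activation relative to the maximal reference response, at a nominal 17 μM compound in 0.17% DMSO.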